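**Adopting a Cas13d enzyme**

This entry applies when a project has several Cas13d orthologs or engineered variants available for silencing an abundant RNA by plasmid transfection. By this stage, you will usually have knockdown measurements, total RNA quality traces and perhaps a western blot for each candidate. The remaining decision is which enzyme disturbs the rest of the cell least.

A quick verdict from the traces can discard the cleanest enzyme. DjCas13d can spare rRNA while disrupting hundreds of genes, and the usually cleaner hfCas13d sometimes fragments it. Never rank or reject orthologs on fragments. Cas13 self-depletion is also unreliable.

1. Clone candidates into one backbone carrying untargeted mCherry, which reports bystander damage.
2. Transfect triplicates with targeting and non-targeting guides, matching spacers but keeping each ortholog's direct repeat. Use your most abundant target, because scarce ones may hide differences.
3. Measure knockdown and fluorescence at 48 hours, fixing exposure so wells are comparable.
4. Subtract background and divide each enzyme's targeting signal by its own non-targeting signal to cancel baseline brightness.
5. At similar knockdown, choose the ratio nearest one. Test the enzyme-by-guide interaction by two-way ANOVA to account for noise.
6. Blot a shared tag in control wells, because expression varies. Unless the dirtier enzyme is less abundant, dilute its plasmid with filler DNA and repeat.

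Support is limited to a few overexpressed targets, so settle ties and critical choices by triplicate RNA-seq.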